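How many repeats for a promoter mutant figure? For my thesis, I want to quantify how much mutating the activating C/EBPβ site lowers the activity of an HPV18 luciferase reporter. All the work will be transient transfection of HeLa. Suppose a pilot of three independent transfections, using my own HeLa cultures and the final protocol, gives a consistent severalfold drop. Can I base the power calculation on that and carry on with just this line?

The usual approach is to pick one line and power the experiment for an expected effect, and it fails when the expectation comes from cells that behave differently from yours. This mutation is a good example, with about a fourfold drop in HeLa and little or none in C33A. Anyone borrowing the HeLa figure for C33A should compare the two lines first.

Your estimate, though, would come from the very cultures you will use. Labs don't all see the same thing with this site, so it needs checking at your own bench, and your pilot is that check. A consistent severalfold drop means that your host reveals the site.

For each pilot transfection, take log2 of the normalised mutant signal over the normalised wild-type signal. Enter the mean and standard deviation into a one-sample t-test power calculation, shrinking the mean and enlarging the deviation somewhat, as small pilots can be optimistic. Count separate transfections as replicates, averaging the wells within each.

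So yes, given that pilot, use HeLa alone, run the calculated number of repeats, and report the result as the site's effect in HeLa.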